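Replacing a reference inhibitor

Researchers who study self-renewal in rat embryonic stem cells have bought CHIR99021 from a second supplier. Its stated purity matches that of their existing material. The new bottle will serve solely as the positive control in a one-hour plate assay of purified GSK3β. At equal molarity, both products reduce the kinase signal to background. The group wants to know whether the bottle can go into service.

The usual practice is to match purity and concentration, confirm activity, and switch. Its weakness is that it cannot detect chromosome instability. When rat ES cells are passaged in CHIR99021 from a new source, aneuploidy can double unnoticed, which is why split cultures are karyotyped first.

This bottle, however, will meet only purified enzyme. The assay contains no dividing cells and no chromosomes to lose, so the usual practice is sufficient. The compound already suppresses the signal as a positive control should. Record its supplier and lot, include the normal solvent controls, and put it into use.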